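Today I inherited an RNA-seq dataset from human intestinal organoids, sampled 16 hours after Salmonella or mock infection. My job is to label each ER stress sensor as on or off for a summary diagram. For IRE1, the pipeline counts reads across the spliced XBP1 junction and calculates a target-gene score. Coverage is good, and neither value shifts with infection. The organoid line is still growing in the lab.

My two values really measure one event, since the gene score depends on spliced XBP1. That junction exists only after RTCB seals the RNA that IRE1 has cut. If infection removes RTCB protein, I could see nothing while phosphorylated IRE1 drives JNK through TRAF2. Deeper sequencing would not help, so the diagram gets "undetermined."

What I need is protein, collected much earlier. I will request infected and mock lysates with phosphatase inhibitors at 1, 4, 8 and 20 hours, plus matching RNA. My deciding number is (phospho-Ser724 IRE1/total IRE1 after infection) ÷ (the same ratio in mock at that hour). I also want RTCB and phospho/total JNK blots. Independent IRE1 knockdowns should tell me whether the band is real and whether JNK is responding to IRE1 or something else.

If that number reliably exceeds one by more than replicate scatter, I will mark IRE1 active and give splicing its own box. Other groups' findings are mixed, so I have to test whether these organoids behave this way before drawing either arrow.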